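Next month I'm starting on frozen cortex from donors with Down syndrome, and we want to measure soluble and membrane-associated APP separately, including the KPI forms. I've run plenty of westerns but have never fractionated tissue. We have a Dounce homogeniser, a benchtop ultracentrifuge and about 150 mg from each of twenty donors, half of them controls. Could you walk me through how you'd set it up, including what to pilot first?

I'd extract sequentially, first without detergent and then with it, since any detergent in the first step puts full-length APP into your soluble fraction, and anti-KPI can't tell it from secreted APP.

1. Pilot on spare cortex, checking separation, reproducibility and linear loading range (try 5–40 µg). Co-probe for KPI and sAPPα in two colours to find the KPI band that overlaps the upper sAPPα band.
2. Use 50 mg of grey matter per donor and keep the rest frozen. Process balanced batches, matching for age and postmortem interval.
3. Dounce with about 20 strokes in 500 µl cold TBS containing protease inhibitors and EDTA. Save 50 µl as input.
4. Spin at 100,000 g for an hour at 4 °C and collect the soluble supernatant.
5. Wash the pellet and respin. Extract in 500 µl RIPA for 30 minutes on ice, spin again and keep this membrane extract. Freeze everything in aliquots.
6. Run 3–8% Tris-acetate gels with a pooled reference and total protein normalisation. Probe for KPI, the APP C-terminus, and cleavage-specific sAPPα and sAPPβ.

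The soluble fraction should contain GAPDH but essentially no calnexin or full-length APP. KPI polyclonals can show an extra band near 100 kDa, possibly immature APP or APLP2, so quantify the upper band alone and record the lower separately. Check your KPI antibody for APLP2 cross-reactivity, and don't assign isoforms by size alone. Expect roughly 1.5-fold APP from gene dosage, with considerable scatter, and record Alzheimer pathology. Keep the final pellets for Aβ measurements.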